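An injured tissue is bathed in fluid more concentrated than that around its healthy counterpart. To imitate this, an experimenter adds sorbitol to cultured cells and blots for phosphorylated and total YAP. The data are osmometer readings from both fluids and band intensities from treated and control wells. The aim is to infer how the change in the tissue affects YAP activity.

Match the dose to the tissue's rise in osmolality. Medium already supplies the baseline, and sorbitol contributes one particle per molecule, so:

Added sorbitol (mM) ≈ injured osmolality − uninjured osmolality (mOsm/kg).

Mouse colon regenerating after dextran sulfate sodium gains about 100 mOsm/kg, giving 0.1 M. That requires one volume of 1 M stock, made in medium, per nine volumes of culture medium.

A larger dose could substitute only if the response kept its direction. However, the band ratio reflects opposing influences on the Hippo kinases. Mild stress restrains them through OXSR1, RhoB and F-actin, apparently without NLK. The customary 0.2 M or more activates LATS. Hence 20 minutes at 0.1 M should lower phospho-YAP over total YAP, with CTGF and CYR61 induction confirming activation, while standard doses raise the ratio. Scaling down a high-dose result therefore gives the wrong sign.

This reasoning cannot locate the crossover, and findings differ among laboratories. Check your cells at 0, 0.05, 0.1, 0.2 and 0.4 M, holding time and density constant.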